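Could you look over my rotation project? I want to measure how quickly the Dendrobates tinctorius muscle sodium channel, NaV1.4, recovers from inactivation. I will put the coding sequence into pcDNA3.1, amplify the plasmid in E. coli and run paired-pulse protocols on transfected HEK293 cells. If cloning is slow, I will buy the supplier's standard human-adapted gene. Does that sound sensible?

Change your fallback. In pcDNA3.1, this gene recombines in E. coli even after routine codon optimization, for reasons still unclear. Recoding it for maximum difference from the original DNA gives a stable plasmid and working channels.

Try your clones in a strain for unstable DNA at 30 °C, then digest and fully sequence full-scale preparations. Keep any that stay correct. If they rearrange while a same-backbone control holds, change every base you can without altering the protein. Order that version with the supplier's optimization disabled, and verify it after regrowth.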